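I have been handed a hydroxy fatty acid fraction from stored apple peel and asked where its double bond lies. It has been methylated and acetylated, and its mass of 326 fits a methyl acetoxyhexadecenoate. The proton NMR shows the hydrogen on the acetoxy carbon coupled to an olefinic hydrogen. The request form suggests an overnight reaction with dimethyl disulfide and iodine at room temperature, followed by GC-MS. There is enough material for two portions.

That coupling makes this an allylic acetate, so searching for the ordinary adduct at 420 would mislead me. Overnight it will barely react. I will allow four days and expect mostly replacement of acetate by methylthio, with a double bond retained. A little over half should be two isomeric thioethers at 314, and only about a quarter tris(methylthio) products at 408. Those proportions rest on little evidence, so I will check mine.

The thioethers should give ions at 86 plus the mass of either chain flanking the three-carbon allylic unit. They overlap, so I need spectra across the whole peak. Since sulfur lands at either end, I can locate the unit but cannot tell which end held oxygen.

My second portion will settle that. I will hydrogenate it over Adams' catalyst before any hydrolysis and locate the acetoxy group by alpha cleavage. The original double bond joins the unit's other two carbons.

The free alcohol would give mainly the normal bis(methylthio) adduct in a day, but subsequent acid hydrolysis would leave me mostly thioethers again.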